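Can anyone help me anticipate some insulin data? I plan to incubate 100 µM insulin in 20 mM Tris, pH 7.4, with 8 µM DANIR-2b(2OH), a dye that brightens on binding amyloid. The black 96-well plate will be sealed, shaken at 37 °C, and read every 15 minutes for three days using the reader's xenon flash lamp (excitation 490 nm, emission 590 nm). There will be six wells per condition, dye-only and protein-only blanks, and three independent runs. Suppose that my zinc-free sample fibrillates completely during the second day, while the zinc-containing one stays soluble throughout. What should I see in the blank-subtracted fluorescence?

Dyes of this type emit weakly in water and brighten when held in hydrophobic grooves on fibrils, so fluorescence roughly follows fibril formation. The xenon lamp delivers flashes lasting microseconds. Even at tens of flashes per read, your roughly 290 reads add up to well under a second of illumination per well, so bleaching should be negligible.

You should therefore see a sigmoidal zinc-free trace, with a low baseline through about the first day, a steep rise during the second and a plateau through the third. Onset will vary somewhat between wells because nucleation is stochastic. The zinc-containing sample should stay flat near its starting level, consistent with zinc stabilizing insulin hexamers.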